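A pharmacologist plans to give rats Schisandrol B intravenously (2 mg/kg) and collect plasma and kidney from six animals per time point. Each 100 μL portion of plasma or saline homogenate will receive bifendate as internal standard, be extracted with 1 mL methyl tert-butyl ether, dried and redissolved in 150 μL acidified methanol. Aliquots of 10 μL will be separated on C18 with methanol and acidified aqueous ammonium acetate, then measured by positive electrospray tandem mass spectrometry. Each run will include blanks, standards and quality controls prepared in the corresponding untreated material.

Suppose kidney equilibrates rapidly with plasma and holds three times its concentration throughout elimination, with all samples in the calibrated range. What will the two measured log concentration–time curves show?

Let's follow the drug from kidney to detector. Homogenising dilutes it in saline, which we correct for when converting to concentration per gram. Could it be metabolised there or left behind during extraction? Oxidation should be slight in cold homogenate without added cofactors, and this neutral, lipophilic lignan should enter the ether readily, survive drying and redissolve in methanol. Some stays with the protein or aqueous layer, but standards in the same material lose essentially the same fraction.

Next we reach the electrospray, where coextracted lipids could suppress kidney and plasma signals differently. Bifendate may not correct this fully, since it needn't coelute. However, each material has its own calibration, which absorbs its typical suppression. To erase the threefold difference, dosed kidneys would have to respond at a third of the level of spiked kidneys, and to change a slope, the mismatch would have to vary with sampling time. Neither is likely during elimination after this small dose.

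We should therefore see two parallel elimination curves with the same terminal half-life. With the routine homogenate dilution factor applied, kidney will lie about threefold above plasma, a constant gap of 0.48 on a base-ten log scale, or 1.10 in natural logs.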